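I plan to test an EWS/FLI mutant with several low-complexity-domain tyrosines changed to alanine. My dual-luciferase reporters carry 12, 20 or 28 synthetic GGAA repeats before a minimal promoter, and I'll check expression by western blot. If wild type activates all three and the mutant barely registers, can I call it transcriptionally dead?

Best answer: All three reporters omit the same natural surroundings. Minimal systems can miss activity that depends on support from other components. Trimers of the scaffold protein gephyrin, for instance, need added lipids to assemble stably with their partner collybistin. Your missing ingredient could be promoter context, and varying repeat length won't supply it, so you risk a false negative.

So no. At least one such mutant barely activates isolated repeats but matches wild type on the native NR0B1 promoter, perhaps because nearby factors compensate. It rescues endogenous genes partially.

Run about 1.6 kb of that promoter, including the microsatellite and start site, beside the same repeat alone. Include wild type, empty vector and an EWS-domain deletion. Even if both fail, say "inactive in these assays" until you've tested endogenous rescue.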